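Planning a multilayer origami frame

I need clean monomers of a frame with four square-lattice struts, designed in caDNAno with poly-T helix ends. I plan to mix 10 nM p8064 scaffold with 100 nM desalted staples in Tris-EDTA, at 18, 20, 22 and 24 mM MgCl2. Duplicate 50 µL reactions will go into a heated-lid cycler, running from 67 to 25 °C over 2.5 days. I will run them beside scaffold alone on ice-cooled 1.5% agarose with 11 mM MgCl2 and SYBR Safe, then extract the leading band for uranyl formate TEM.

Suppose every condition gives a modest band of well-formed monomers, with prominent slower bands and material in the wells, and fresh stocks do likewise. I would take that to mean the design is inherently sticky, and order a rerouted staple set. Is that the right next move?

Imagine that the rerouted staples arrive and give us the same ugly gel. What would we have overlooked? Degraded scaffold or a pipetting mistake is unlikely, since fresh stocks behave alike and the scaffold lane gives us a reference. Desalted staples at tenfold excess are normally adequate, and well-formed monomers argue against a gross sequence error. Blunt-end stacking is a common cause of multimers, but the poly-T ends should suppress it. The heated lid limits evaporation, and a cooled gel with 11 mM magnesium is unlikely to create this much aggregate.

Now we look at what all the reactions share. Whatever their salt or stocks, they all spend 2.5 days cooling. Do the frames need that long, or do they finish early and then stick together while warm? Reasoning only raises the possibility. It took experiments to show that square-lattice strut designs, at this same 18 to 24 mM magnesium, can fold within a few hours between about 65 and 58 °C. Further warm incubation appears mainly to add multimers and aggregates. That rests on few designs, but it would explain our gel, and rerouted staples on the same ramp could fail identically.

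I would hold the order and run one small comparison at 20 mM magnesium, using duplicate 50 µL reactions. Give them 15 minutes at 67 °C, then 30 minutes per degree from 65 to 58 °C, and cool quickly to 4 °C. That takes about 4¼ hours. Load them beside the long-ramp product and image the leading band.

If good monomers remain while the slower bands and well material fade, the ramp was responsible and we keep the short program. If folding is incomplete, we have probably missed this frame's window and should move the steps lower. Only if well-folded frames still aggregate heavily after a short anneal in the right window does redesign become reasonable.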